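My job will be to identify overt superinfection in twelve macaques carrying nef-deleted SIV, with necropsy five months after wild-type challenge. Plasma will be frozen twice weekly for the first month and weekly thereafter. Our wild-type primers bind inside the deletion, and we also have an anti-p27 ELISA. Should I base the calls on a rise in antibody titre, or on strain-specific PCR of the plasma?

Most people would fear amplifying the vaccine by mistake, but it lacks the primer sites.

The five months catch my eye, because a response can crest and disappear well before a study closes. That is how a terminal PCR can make a once-infected animal look untouched, and why claims of sterilising protection call for Nef-specific T cell tests and tissue staining.

To vanish unseen, though, an event has to fit between samples. Overt SIV viraemia lasts well beyond a few days, and these bleeds run closely through the acute phase and on to necropsy. Even if the animal later suppresses the virus, the peak will be in my freezer.

So I'll take the second way, running PCR on the series and confirming positives as usual. An antibody boost can corroborate a call, but flat titres won't overturn one.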